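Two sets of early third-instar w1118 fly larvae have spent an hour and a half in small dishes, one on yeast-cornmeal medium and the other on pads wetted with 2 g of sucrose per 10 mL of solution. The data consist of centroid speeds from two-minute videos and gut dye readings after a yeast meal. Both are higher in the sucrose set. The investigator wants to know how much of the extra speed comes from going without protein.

Most people would first subtract fed speed, F, from sucrose speed, S, and call the difference the protein effect. Consider, though, how S arises.

The pad lacks protein, which creates one need. It also holds 200/342 = 0.58 M sucrose, which extracts water and creates another, roughly doubling drinking. As simple bookkeeping, write S − F = W + N, where W is the part that water can reverse and N is everything else. That is one equation with two unknowns. Gut dye cannot solve it, because it measures a different behavior.

We therefore need a treatment that relieves thirst while leaving protein absent. Give sucrose larvae 15 minutes on plain water and measure their speed, R. Measure F and S at that same time, with equally brief rinses. Then W is approximately S − R, and N is approximately R − F.

Expect R to lie near F, which assigns most of the increase to water balance. N may be nutritional, but need not be specific to protein, since hemolymph glucose also rises. Water loss itself remains an inference.

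Yeast intake has its own W and N, so repeat the three treatments for that measurement.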